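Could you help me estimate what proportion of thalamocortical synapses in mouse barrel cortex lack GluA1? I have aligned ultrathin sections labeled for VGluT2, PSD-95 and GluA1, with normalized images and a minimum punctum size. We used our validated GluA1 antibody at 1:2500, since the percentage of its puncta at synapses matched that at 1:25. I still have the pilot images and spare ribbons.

First, return to the pilot and divide GluA1-positive synapses by imaged volume at each dilution. Matching percentages cannot establish sensitivity. Under your processing, dilution tends to remove synaptic and extrasynaptic puncta proportionally, and a hundredfold step may cut detections two- to eightfold. That range is thinly supported, so measure your own loss. Every missed punctum could make a synapse appear to lack GluA1.

If density dropped, restain at a concentration that maintains it. Then divide VGluT2/PSD-95 pairs without GluA1 by all such pairs, reporting them as lacking detectable GluA1.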